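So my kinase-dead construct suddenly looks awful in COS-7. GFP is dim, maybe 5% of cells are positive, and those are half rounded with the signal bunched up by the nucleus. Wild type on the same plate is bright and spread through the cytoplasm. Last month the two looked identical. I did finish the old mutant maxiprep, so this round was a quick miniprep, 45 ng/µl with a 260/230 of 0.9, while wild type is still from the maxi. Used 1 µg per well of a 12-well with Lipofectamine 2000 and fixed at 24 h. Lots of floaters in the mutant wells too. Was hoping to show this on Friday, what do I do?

The miniprep is by far the likeliest culprit. A 260/230 of 0.9 suggests salt or guanidine carryover, minipreps often carry endotoxin, and you added about 22 µl per well. The rounding and bunched GFP probably just reflect sick cells.

1. Start a culture today from the verified stock and do an endotoxin-free midi or maxi tomorrow. Rinsing the old maxi tube with 10 µl TE should recover enough to retransform if needed.
2. Meanwhile, ethanol precipitate the miniprep, wash twice with 70% ethanol and resuspend in a small volume, aiming for a 260/230 near 2. This removes salt but won't reliably remove endotoxin.
3. Run it uncut and digested beside the wild type, since the concentration may be overestimated or the plasmid nicked or rearranged. Send it for sequencing, especially if you picked a new colony.
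4. Transfect at about 80% confluence with 0.5 µg DNA and 1.5 µl Lipofectamine per well, changing the medium after 4 to 6 hours. Include wild type alone and wild type mixed with a saved aliquot of the dirty miniprep. If the mixture looks awful too, that supports a toxic prep.

Transfect by Wednesday to fix and image on Thursday. If that's too tight, show last month's images and say the repeat is underway. I wouldn't present this round as a kinase-dead phenotype.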